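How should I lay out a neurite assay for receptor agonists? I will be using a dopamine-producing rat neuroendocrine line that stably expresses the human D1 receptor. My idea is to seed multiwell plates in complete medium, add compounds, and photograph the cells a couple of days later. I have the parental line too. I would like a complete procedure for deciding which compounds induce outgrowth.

Most people would start with compound against vehicle in complete medium. With NS-1 cells stably expressing human D1, that gives a baseline that is already stimulated. The cells make dopamine, it activates D1, and neurites grow without any addition. Other dopamine-producing D1 lines may do likewise.

The key step for the NS-1 line is to put 10 µM reserpine in both vehicle and agonist wells. Reserpine depletes dopamine and leaves the receptor free for your compounds. The antagonist SCH-23390 also inhibits the background, but it blocks the receptor you want to test.

1. Identify your host. For NS-1, use reserpine by default and go to step 3.

2. For another host, compare parental cells with D1 cells given vehicle, SCH-23390, reserpine, SKF81297, or reserpine plus SKF81297, all drugs at 10 µM. At 48 hours, look for a raised baseline that reserpine lowers, with outgrowth returning when SKF81297 is added.

3. Prepare the cells. One option is to grow, passage and plate them in 10 µM haloperidol, then remove it the day after plating. Wash thoroughly, since residual antagonist might blunt responses. The NS-1 line grows neurites spontaneously after washout and still needs reserpine.

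4. For the reserpine assay, set up reserpine plus vehicle, reserpine plus each compound, and reserpine plus 10 µM SKF81297. The last is your positive control, which restores outgrowth in the NS-1 line within 48 hours. Keep the solvent concentration equal.

5. Add untreated parental and untreated D1 wells to show the size of the background and how much reserpine removes.

6. Measure neurite length per cell at 48 hours, and subtract the reserpine-plus-vehicle mean from each compound's mean.

Stay with complete medium alone if your D1 cells match parental cells in vehicle and respond to agonist. If they are NS-1, or show the pattern in step 2, screen in reserpine.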